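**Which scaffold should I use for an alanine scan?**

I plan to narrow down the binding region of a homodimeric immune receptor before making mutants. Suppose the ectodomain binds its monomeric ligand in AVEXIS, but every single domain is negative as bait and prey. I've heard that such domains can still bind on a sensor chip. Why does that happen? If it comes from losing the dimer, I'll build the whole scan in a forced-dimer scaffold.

The cause hasn't been established. Losing the dimer is one possibility, and having only a fraction of the fragment active is another. Surface plasmon resonance works as a test in either case, so hold off on the scaffold.

Immobilise each plate-negative domain and the whole ectodomain at matched molar densities. Inject ligand at about 0.1 to 10 times the intact KD, and compare affinities from the reference-subtracted plateaus. If a domain saturates with roughly intact affinity, make your alanine substitutions there and read them out on the chip.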